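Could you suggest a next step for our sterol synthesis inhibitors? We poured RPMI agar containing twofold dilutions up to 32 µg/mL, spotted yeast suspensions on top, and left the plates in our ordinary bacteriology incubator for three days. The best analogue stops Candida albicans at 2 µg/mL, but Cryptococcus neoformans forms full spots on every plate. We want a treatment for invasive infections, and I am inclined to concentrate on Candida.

Repeat the series in 5% CO2 alongside air before you narrow the project. Your incubator supplies roughly a hundredth of the CO2 found in tissue. Cryptococcus changes its membranes at the higher level and becomes more susceptible to triazoles, so your analogue could have activity that these plates missed.

1. Pour duplicate series from one batch of RPMI agar, buffered to pH 7 with 165 mM MOPS. Leave out serum and Tween 80, which supply fatty acids. Include fluconazole plates as a comparator.
2. Spot both sets from the same suspension and leave the lids unsealed.
3. Give one set air and the other 5% CO2 for 72 hours, with both incubators at 35°C.
4. Confirm stable pH and good drug-free growth in each, then find the lowest concentration that prevents growth.
5. Divide the air endpoint by the CO2 endpoint, looking for a repeatable ratio of at least four.

Continue with Cryptococcus if its potency in CO2 nears the Candida figure, and set it aside if neither series inhibits. Few compounds have been examined this way, so confirm your result in broth.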